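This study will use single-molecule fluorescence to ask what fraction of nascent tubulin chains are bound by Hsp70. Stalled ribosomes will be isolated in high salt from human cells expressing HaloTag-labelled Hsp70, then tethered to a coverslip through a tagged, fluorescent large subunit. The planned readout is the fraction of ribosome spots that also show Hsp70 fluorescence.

Colocalisation cannot resolve whether Hsp70 is on tubulin or on the ribosome beneath it. In high-salt preparations of human luciferase complexes, most 40S is lost and about 0.2 Hsp70 per 60S remains at every chain length, crosslinking to eL24. Subunit loss may expose a site there, or Hsp70 may occupy it before purification. Our spots could include a similar population.

The primary comparison will therefore be between chain-bearing particles and chain-free 60S that have been washed, labelled and tethered identically. We will image several tubulin lengths and plot colocalisation against length. Immunoblots for Hsp70 and both subunits, referenced to intact 80S, will establish what is on the slide. Mass spectrometry will check for roughly one chain per large subunit.

Contacts will be mapped by crosslinking mass spectrometry on parallel aliquots. We will interpret missing Hsp70–tubulin links only if tubulin forms other links, for instance to uL29.

We will report a chain-bound fraction where an excess over chain-free particles is supported by length dependence and direct contacts. Uniform colocalisation with exclusively ribosomal links will be classified as probable background.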